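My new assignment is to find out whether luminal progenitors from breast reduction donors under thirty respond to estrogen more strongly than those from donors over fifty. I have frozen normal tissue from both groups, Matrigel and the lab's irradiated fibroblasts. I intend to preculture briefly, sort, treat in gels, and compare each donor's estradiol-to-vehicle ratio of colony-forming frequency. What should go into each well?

I need 50,000 progenitors and no feeders. Estradiol roughly doubles the frequency in such gels, whereas feeders raise it unaided and could make both age groups look barely responsive. Since this varies between labs, I'll split one sort at equal density, with and without feeders, and see whether they lift the vehicle value and shrink the ratio. My provisional gene panel is PGR, GREB1, H19 and ESR1 at 24 hours, possibly day seven too. Flat PGR and TFF1 alone won't exclude anyone. I'll compare ages in dense, feeder-free gels.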